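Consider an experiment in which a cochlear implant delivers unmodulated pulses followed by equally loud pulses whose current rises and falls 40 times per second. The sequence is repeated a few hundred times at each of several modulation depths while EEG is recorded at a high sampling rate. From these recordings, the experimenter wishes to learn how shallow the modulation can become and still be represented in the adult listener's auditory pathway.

Write the voltage after the switch as v(t) = C(t) + A·cos[2πf(t−τ)] + B·cos(2πft) + noise, where f is the modulation frequency.

C is the transient change response. It usually sinks into noise below full depth even when encoding persists, so fitting its growth yields inflated or undefined thresholds. A is the amplitude of the steady-state response, which requires envelope locking and often survives at shallow depths. Therefore, test A.

The artifact, B, shares its frequency but lacks the delay τ. Reduce it by interpolating across pulses before filtering, using the opposite mastoid against Cz. Neural phase lag is 360fτ degrees, so full-depth recordings at 34, 37, 40 and 43 Hz give τ = slope/360. Accept 30–50 ms, and treat values near zero as contamination.

With artifact excluded, A = 0 implies that the 40-Hz Fourier coefficients of N modulated segments scatter around zero. Their real and imaginary parts have mean m and covariance S, giving T² = N·mᵀS⁻¹m. Refer (N−2)T²/[2(N−1)] to F with 2 and N−2 degrees of freedom. Since weak responses can be missed, the shallowest depth with p < 0.05 bounds the encoding threshold from above.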